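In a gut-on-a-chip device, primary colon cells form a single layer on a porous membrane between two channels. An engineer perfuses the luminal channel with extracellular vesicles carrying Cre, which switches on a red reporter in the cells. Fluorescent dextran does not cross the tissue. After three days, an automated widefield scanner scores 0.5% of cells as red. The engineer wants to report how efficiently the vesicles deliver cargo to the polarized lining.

**Why might the scanner's figure be too high despite the tight barrier?**

Unpolarized cells may cling to the lining without causing leaks, and the scanner superimposes them on it. If they were 2% of all cells and a quarter turned red, they alone would yield 0.5%. Evidence for this artifact is limited and comes from another system, so the chip needs its own check.

**How can the engineer get the right figure?**

Fix the chip and stain nuclei, ZO-1 and cell borders. Acquire confocal slices at most 1 µm apart, from the membrane into the open lumen. Reslice through each red cell in both vertical planes. Record it as integrated if it joins its neighbors' junctions, overlying if it rests above them, or uncertain. Divide integrated positives by all integrated cells, and report the other groups alongside.

**What would suggest that red cells on top reflect real entry?**

They would appear within the lining at earlier times and above it later. More overlying cells than in vesicle-free chips, and red cells in luminal washes, would also support extrusion.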